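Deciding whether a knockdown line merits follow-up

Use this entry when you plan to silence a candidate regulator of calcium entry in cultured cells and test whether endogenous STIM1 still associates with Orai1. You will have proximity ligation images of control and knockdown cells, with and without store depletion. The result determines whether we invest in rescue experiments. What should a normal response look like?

Store depletion can make STIM1–Orai1 spots bigger without making them detectably more numerous, although the evidence is too thin to exclude a modest rise. Counts can also roughly triple. Laboratories get different results and nobody knows why, so establish your own normal response.

1. Stain resting, depleted and single-antibody samples of the control line together, preferably on three separate occasions. A knockdown can only be judged on a measure that responds in controls.
2. Match amplification times and avoid saturation, since both affect apparent spot size.
3. Record each cell's spot count, intensity and mean spot area (total spot area divided by count). Counting alone could make responsive and impaired lines look alike.
4. Before examining the knockdown, adopt the measure that distinguishes depletion from rest most consistently, so that the hoped-for answer cannot sway you. If none does, check the stimulus, antibodies and saturation.
5. Report all three so that disagreements are visible, and proceed to rescue experiments if the knockdown reproducibly alters the response in your chosen measure.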